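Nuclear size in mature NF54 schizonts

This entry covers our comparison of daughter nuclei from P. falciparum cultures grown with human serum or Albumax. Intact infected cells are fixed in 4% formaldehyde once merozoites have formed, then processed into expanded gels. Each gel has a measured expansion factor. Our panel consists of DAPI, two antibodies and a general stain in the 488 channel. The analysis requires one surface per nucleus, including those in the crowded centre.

The usual instinct is to keep BSA away from DyLight 488 NHS ester because it contains competing amines. Doing so emphasises rhoptries and centriolar plaques at the expense of the boundaries we need.

1. Block for 30 minutes in 3% BSA/PBS to limit antibody background, apply primaries and wash.
2. **Mix the ester at 10 µg/mL in 3% BSA/PBS**, adding secondaries and DAPI. BSA present during labelling yields red cell, parasite and nuclear outlines; step 1 alone does not.
3. Agitate gently for 2.5 hours at room temperature, covered to prevent bleaching.
4. Remove free dye with three 10-minute PBS-Tween washes, then re-expand in water.
5. Take Airyscan sections 0.2–0.3 µm apart to sample the narrow gaps.
6. Subtract the 488 signal from DAPI to distinguish touching nuclei. Threshold automatically and review the surfaces, as merges and splits can remain.
7. Divide volumes by the expansion factor cubed so that gels are comparable.

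Support for this approach is limited. Before each batch, check rims and post-subtraction interiors against a PBS-stained piece, and label all files with their diluent.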